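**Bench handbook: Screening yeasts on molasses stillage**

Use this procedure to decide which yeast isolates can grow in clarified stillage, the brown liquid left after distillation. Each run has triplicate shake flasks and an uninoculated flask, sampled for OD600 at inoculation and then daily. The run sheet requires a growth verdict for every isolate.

1. Read each mixed sample against water to capture cells plus color.
2. Centrifuge it and promptly read the supernatant at the same dilution and path length. Cells may lighten their medium, which the uninoculated flask cannot reveal.
3. Subtract the second reading from the first, because fading could otherwise cancel real growth.
4. Record growth when this difference rises beyond replicate noise, and check flat cultures by counting cells.

Such fading is reported for Clostridium thermocellum in poplar hydrolysate. To see whether your yeasts cause it, compare their supernatants with the uninoculated one.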